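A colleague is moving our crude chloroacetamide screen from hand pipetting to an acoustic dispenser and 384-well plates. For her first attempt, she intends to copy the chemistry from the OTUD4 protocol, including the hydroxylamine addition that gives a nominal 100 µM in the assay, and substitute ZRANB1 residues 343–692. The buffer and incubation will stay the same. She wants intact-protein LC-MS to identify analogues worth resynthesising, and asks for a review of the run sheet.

The line to change is the hydroxylamine quench. This ZRANB1 construct loses its MS signal with quenched libraries, whereas OTUD4 keeps it, a difference seen in routine screening without a controlled comparison. An acoustic dispenser delivers the same mixture as a pipette, so the problem travels with the protocol.

Make the source stocks from 20 µL of 10 mM amine in DMSO and 20 µL of DMSO holding N-(chloroacetoxy)succinimide (2 equivalents) and diisopropylethylamine (3 equivalents). Check conversion by LC-MS at 1 hour. Dispense to 50 µM against 0.5 µM protein in 25 mM HEPES pH 7.5 with 50 mM NaCl, and read after 24 hours at 4 °C. Reserve positions for DMSO alone, reagents alone and the parent fragment.

Surviving ester can acylate protein amines and may raise apparent labelling, so quenched OTUD4 plates are no benchmark for this run. Any compound that labels more than once should be dropped.

She should delete the hydroxylamine transfer from the ZRANB1 program and send the single labellers that outperform their parent for purification and retesting.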